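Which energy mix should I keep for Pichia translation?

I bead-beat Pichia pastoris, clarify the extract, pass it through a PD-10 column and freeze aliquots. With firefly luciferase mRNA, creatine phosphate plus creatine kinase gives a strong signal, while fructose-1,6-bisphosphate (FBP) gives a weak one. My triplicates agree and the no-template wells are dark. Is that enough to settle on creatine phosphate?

Best answer: Your PD-10 column may have decided the result. Creatine phosphate arrives with its own kinase, but FBP needs the extract's glycolysis, and gel filtration probably removes small molecules that the pathway requires. Without the column, the ranking in Pichia can reverse, with FBP yielding about twice as much as creatine phosphate.

Remake the lysate before dropping FBP. Break the cells cold, spin at 1,500 g for five minutes and then 8,000 g for ten, and desalt only half. Test each source at 20 mM in both halves, using 35% lysate, the same luciferase mRNA and no-template controls.

Adding NAD and phosphate to your old aliquots does not appear to be a substitute, and the missing components are unknown. Don't automatically add NAD to the crude half either, since it can lower yield there.

The evidence for the twofold advantage is thin, so tune each source separately, including magnesium, and repeat with independent lysates. Keep crude lysate with FBP if it matches or beats your best creatine phosphate reaction.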